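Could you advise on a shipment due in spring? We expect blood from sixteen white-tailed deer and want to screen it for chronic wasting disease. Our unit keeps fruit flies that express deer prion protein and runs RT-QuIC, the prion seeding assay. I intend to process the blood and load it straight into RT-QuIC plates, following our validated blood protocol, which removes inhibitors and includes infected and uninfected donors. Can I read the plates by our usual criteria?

Yes, you can. Infected donors get missed when white-tailed deer blood is first fed to flies expressing deer prion protein and the fly heads are then assayed. Those flies lose climbing ability faster and die sooner while their heads stay RT-QuIC negative, so they must be judged by climbing and survival.

Your samples never pass through a fly. RT-QuIC performed directly on deer blood does detect infection, and your protocol already deals with the inhibitors that can hamper it. Run the plates with your normal controls and score them as usual.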